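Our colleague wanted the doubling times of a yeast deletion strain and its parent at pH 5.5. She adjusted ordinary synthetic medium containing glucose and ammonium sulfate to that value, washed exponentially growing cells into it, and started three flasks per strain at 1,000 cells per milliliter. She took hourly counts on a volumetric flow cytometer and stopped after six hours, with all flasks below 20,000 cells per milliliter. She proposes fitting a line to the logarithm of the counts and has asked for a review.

The design is suitable, and she can proceed with the fit.

The question to ask of any fixed-pH experiment in this medium is how much ammonium the cells consume. Batch cultures that reach tens of millions of cells per milliliter release enough acid to approach pH 3.4. For those, it helps to supply 2.5 g/L each of ammonium sulfate and urea with a little citrate-phosphate. The two nitrogen sources largely offset each other, avoiding both the sluggish growth possible on urea alone and the lag that stronger buffer produces near pH 7.

Her flasks stayed roughly a thousand times more dilute than that. So few cells barely alter the medium, and its existing phosphate can absorb the trace of acid they produce. She has no reason to reformulate it or repeat the work.

The analysis should follow the usual steps.

1. Apply the same cell gate throughout, exclude debris, and check that the mutant does not clump more than its parent.
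2. Convert events to cells per milliliter using the measured volume and any dilution, subtracting the background from cell-free medium.
3. Plot the natural logarithm of concentration against time for each flask.
4. Identify the straight portion, applying one consistent rule to exclude any early pause after washing.
5. Fit each flask separately and inspect the residuals for curvature. The slope is the specific growth rate.
6. Calculate doubling time as ln(2) divided by that slope. With time entered in hours, the answer is in hours.
7. Report the difference between strains with a confidence interval, treating flasks as the replicates. Successive counts from one flask are not independent cultures.

Her methods should state the medium, temperature, starting pH and density range. She can describe the results as doubling times at pH 5.5 in dilute exponential culture.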